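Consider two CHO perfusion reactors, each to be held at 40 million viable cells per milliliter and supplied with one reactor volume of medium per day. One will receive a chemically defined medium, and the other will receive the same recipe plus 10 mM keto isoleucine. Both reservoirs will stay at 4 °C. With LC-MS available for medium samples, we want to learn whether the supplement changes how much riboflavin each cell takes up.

Riboflavin weighed into a medium can disappear in the reservoir, disappear chemically in the vessel, enter cells or leave through the outlet. The difference between recipe and outlet lumps the first three together.

The first can be large. In one defined CHO medium at 4 °C, 10 mM keto isoleucine leaves about a third of the control's riboflavin signal without any cells, most plausibly by promoting degradation. That fraction is too approximate to insert into a balance, so the balance must begin with what actually enters the reactor.

Let D be perfusion rate, Cin the inlet concentration, Cout the concentration in the well-mixed vessel and its outlet, Xv the viable cell density, q the uptake per cell, and r the chemical loss per volume per time. Then

dCout/dt = D × (Cin − Cout) − q × Xv − r.

At steady state the left side is zero, which gives

q = [D × (Cin − Cout) − r]/Xv.

Now substitute the control's inlet for the supplemented reactor's own. Subtracting the correct expression leaves

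error in q = D × (Cin,control − Cin,supplemented)/Xv.

At the planned rate and density, every 100 nM of overlooked inlet gap adds 2.5 nmol per billion cells per day of false uptake. Replicating the reactors does not remove this bias.

The equation dictates the work. First, sample each inlet and outlet at steady state, and record D and Xv. Second, quantify riboflavin by standard addition, spiking known amounts into portions of each sample and extrapolating to zero signal, so that matrix effects are allowed for. Third, estimate r from each medium held without cells at the vessel's temperature, lighting and aeration. Finally, solve for q separately in each reactor.

Conclude that uptake differs only if the rates still differ when each rests on its own measured inlet.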